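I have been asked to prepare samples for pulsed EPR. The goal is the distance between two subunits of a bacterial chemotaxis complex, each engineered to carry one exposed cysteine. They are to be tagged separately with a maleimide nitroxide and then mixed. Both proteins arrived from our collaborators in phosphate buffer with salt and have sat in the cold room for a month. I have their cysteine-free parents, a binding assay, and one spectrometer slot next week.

The usual first move would be a splash of TCEP, a night with excess spin label, and a check that there is an EPR signal and the subunits still bind. I could pass both checks with nitroxides scattered over lysines, and my distances would then mean little. That can happen if the cysteines have paired into dimers that TCEP leaves intact, because maleimides react slowly with amines too.

So I need to see monomer before I add label. I will compare each subunit on a nonreducing gel with and without 10 mM DTT, given 30 minutes at room temperature, and adjust until the double-mass band is gone. I cannot predict whether TCEP would suffice here, so I would trust it only after the same test.

Thorough desalting comes next, since DTT destroys both maleimide and nitroxide. Then I will immediately add fivefold label for two hours at room temperature and pH 7.4, and remove the excess. The parent proteins should pick up almost no spins. Before using my slot, I want tryptic MS/MS placing the label exclusively on each cysteine.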